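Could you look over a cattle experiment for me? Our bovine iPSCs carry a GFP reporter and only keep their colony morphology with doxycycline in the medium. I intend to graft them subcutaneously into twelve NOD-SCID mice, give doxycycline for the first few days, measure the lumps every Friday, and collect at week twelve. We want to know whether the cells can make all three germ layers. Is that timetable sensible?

A teratoma grown from doxycycline-dependent iPSCs can shrink once the drug stops. With pig cells, this can begin in about three days, even after seven weeks of induction, and take away about half the tumor's size in a week. That knowledge is anecdotal and covers one pig line, so cattle cells may behave differently. But yours share the dependence in culture, and Friday measurements could miss most of a decline.

I would establish the tumors on doxycycline first. A workable pig schedule to borrow is 1.5 million cells per graft, with 2 mg/mL in the drinking water for about seven weeks. Include spare mice, as some may grow nothing.

Then keep some tumor-bearing animals on the drug and move the others to plain water. Measure both groups daily, and at collection look for markers of each germ layer in GFP-positive tissue.

If all three lineages appear on doxycycline, omit withdrawal in future. If tumors hold their size on plain water, let them mature. If they shrink, collect within about a week of stopping.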